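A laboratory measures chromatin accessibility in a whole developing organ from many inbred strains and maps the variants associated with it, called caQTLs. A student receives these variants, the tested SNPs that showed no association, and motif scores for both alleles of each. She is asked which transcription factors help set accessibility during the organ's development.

**1. Why might one enrichment test across all peaks give her an incomplete answer?**

The organ contains several cell types. A factor working in just one explains few caQTLs, and irrelevant variants and motif matches elsewhere swamp its signal. Pooling remains useful mainly for widely active factors.

**2. What should she do to find the others?**

She should define each cell type's open regions using single-cell ATAC data from the same organ and stage, even from another strain. Inside each region set, she counts the caQTLs and non-associated SNPs that do or do not appreciably change a motif's score. She applies Fisher's exact test to each table and adjusts for all motif and set combinations. How much this adds is not well established, so she should also run a covariate-matched pooled test for comparison.

**3. Can she reuse one genome-wide control list for every set?**

No. Any SNP in a cell type's regions is more likely to hit that cell type's characteristic motifs. Controls from the same regions cancel this baseline.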